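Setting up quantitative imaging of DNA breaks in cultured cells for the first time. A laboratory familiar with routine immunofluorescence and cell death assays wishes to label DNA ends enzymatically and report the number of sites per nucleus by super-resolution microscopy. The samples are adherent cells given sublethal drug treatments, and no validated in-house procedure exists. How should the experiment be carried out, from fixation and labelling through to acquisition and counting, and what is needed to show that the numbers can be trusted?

I would tail the ends with TdT and BrdUTP, detect them by immunofluorescence, and count by 3D SIM. BrdUTP incorporates much better than dye-coupled nucleotides, which matters for isolated breaks. These are starting conditions.

1. Grow cells on #1.5H coverslips. Fix in 4% methanol-free formaldehyde for 10 minutes, quench with glycine, and permeabilise in 0.5% Triton X-100 for 10 minutes. If access is poor, try two to three minutes of cold CSK with Triton before fixation.
2. Rinse in TdT buffer, then label for 60 minutes at 37 °C in a humid chamber, using about 0.5 U/µl TdT, 20 to 50 µM BrdUTP and cobalt as the supplier directs.
3. Wash, block in 3% BSA, and stain with anti-BrdU, a secondary antibody and DAPI. Omit acid denaturation, which damages DNA and is unnecessary for single-stranded tails. Co-stain for 53BP1, since TdT also labels nicks.
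4. Acquire whole-nucleus stacks at about 125 nm steps with fixed settings, choosing fields by DAPI. If spots are too crowded, use STORM with Alexa Fluor 647, merging repeated blinks before clustering.
5. Count blind with one automated threshold, set using the controls. Exclude apoptotic nuclei and score S-phase cells separately, because replication generates free ends. Use PCNA for this, as many BrdU antibodies recognise EdU.
6. Measure 50 to 100 nuclei per condition in each of three independent experiments, treating the experiment as the replicate.

If you use a dye-coupled dUTP instead, avoid the one-hour apoptosis recipe, whose excess natural dNTPs probably outcompete the dye and leave some ends dark. Start with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, dark and humidified, then vary dNTPs and time until background-subtracted counts level off.

To show that the numbers hold, include vehicle, no-TdT and DNase I controls in every run. DNase only proves that the chemistry works, so also demonstrate a graded response to low-dose irradiation or bleomycin and a decline with recovery. Inducible AsiSI or Cas9 cutting gives a useful benchmark for sensitivity. Check that conclusions survive modest changes in threshold and labelling time.

Report the result as detected sites per nucleus, since blocked ends are missed and neighbouring breaks merge.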